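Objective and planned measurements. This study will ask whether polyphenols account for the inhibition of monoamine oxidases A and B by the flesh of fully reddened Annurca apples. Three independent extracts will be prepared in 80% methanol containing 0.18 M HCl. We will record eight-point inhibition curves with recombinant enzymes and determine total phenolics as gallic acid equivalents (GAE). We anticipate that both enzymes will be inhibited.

The conventional analysis would fit each crude curve against GAE and call the result polyphenol potency. That risks overstating their role, because these extracts retain thaumatin-like protein, in a fraction that inhibits MAO-A at low micromolar concentrations and MAO-B less strongly.

Each extract will therefore first be run on a Coomassie gel with a protein standard of known amount. Where a band appears, an aliquot will be fractionated on Superdex 75. Polyphenol pools will enter the analysis once they show no band and their GAE recovery has been determined.

The primary contrast will be between each crude extract and its own recombined polyphenol pools, adjusted for recovery. Both will share a plate with the individual fractions and matched buffer blanks, so that batch and run differences cannot mimic an effect of removal.

Preserved activity will indicate a small protein contribution. Reduced activity will trigger protease digestion and phenolic analysis of the protein fraction, since its likely inhibitor is the protein but accompanying polyphenols remain possible.

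Conclusions about polyphenols will rest on the protein-depleted pools.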